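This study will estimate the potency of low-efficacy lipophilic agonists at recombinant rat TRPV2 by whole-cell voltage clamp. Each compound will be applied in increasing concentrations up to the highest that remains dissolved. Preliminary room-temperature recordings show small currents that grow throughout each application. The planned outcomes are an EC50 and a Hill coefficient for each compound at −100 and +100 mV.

Currents that are still growing when an application ends underestimate the steady response and distort the fitted curve. Sensitization alone may increase their size while leaving them too slow, so eligible recordings must combine heat priming with warm dosing.

One cell per coverslip will be held at −70 mV in calcium-free, agonist-free solution and heated once from 25 °C to about 60 °C at 5 °C/s. Steep activation near 55 °C will confirm priming. The baseline and all concentrations will then be recorded at a constant 42 °C, with each application continued to a plateau.

After subtraction of that baseline, each voltage will be fitted separately to I = Imax/[1 + (EC50/c)^h], where c denotes concentration and h the Hill coefficient. Identically heated vehicle and untransfected controls will identify drift and leak. Estimates will be labeled as apparent values for primed channels at 42 °C, and curves rising steeply at the solubility limit will be classed as unresolved. Because supporting evidence is sparse, plateaus will be verified for every compound.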